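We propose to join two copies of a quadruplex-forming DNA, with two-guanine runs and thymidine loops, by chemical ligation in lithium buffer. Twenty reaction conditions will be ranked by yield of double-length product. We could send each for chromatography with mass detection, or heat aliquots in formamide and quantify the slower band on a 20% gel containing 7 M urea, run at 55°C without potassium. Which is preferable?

Reviewer's comment: I paused over the equation of a slower band with a doubled molecule. Where another form migrates to the same place, it is credited to the expected product, much as full-length amyloid precursor protein inflates the secreted form on western blots. On cold native potassium gels, DNA of this kind can fold into a monomer whose loop arrangement puts it behind the unfolded strand, imitating a dimer.

For that to happen, the strand must be folded while it runs. Your samples have no potassium, are heated in formamide, and travel through hot urea. A two-tetrad fold will not survive this, so migration will reflect chain length. Use the gel, with the usual length ladder, and rank the reactions by the double-length band.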